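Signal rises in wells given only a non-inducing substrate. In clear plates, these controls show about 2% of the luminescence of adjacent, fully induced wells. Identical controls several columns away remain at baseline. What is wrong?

This is almost certainly optical crosstalk. Clear plastic carries light from bright wells into their neighbours, and 2% is a plausible amount. Your distant controls stay at baseline, so the substrate itself is not inducing.

- Switch to opaque plates. Solid white gives the most signal, while black gives less crosstalk and suits bright reporters. If you need OD, use opaque walls with clear bottoms, accepting a little leakage.
- Leave one or two empty wells between bright samples and controls or weak samples.
- Read from the top, with the correct plate definition and read height, and fit the crosstalk aperture if your reader has one.

To confirm it, put cell-free medium beside a fully induced well and read immediately. Any signal above a distant blank is stray light. You can also move an affected control into a fresh plate, where it should drop to baseline at once. If it stays bright, the cells really are induced, so look for splashes or a volatile inducer, and use fresh tips or separate plates.

For existing data, use the distant controls as your baseline and repeat any weak positives that sat beside bright wells.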